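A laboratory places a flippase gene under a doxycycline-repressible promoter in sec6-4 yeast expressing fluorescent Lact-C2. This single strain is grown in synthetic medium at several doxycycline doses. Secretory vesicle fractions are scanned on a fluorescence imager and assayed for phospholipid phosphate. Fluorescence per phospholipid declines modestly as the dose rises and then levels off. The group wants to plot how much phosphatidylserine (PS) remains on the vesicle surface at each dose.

**1. How does the fluorescence in each sample arise?**

One part comes from probe bound to exposed PS, and another is present even on vesicles without PS. The two add together, so dividing by the untreated sample leaves the background in place, even within one strain. Its size depends on the medium. It tends to be lower in rich medium and may make up around two-thirds of the normal signal in synthetic medium. Evidence for that figure is thin, so the group must measure its own.

**2. How should the group obtain the curve?**

They need sec6-4 cho1Δ cells, which cannot make PS, expressing the same probe and grown alongside in the same medium. All cultures should receive about 1 mM ethanolamine, which this control requires.

After two hours at 37 °C, they should check viability, lyse spheroplasts, clear at 13,000g and pellet at 100,000g. They then float the membranes through 15–30% Nycodenz, with 0.1 M NaCl in the buffers. The phospholipid peak must coincide with Pma1 and be absent from unshifted cells. Using fluorescence per phospholipid in and beside that peak, they calculate:

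Remaining exposure = (treated − cho1Δ) / (untreated − cho1Δ).

They should do this for every dose in each independent preparation and plot confidence intervals, since subtraction magnifies the uncertainty.

**3. Does the plateau show that most exposure survives repression?**

It does not, because the plateau could be the background itself. If it lay at 0.64 of the untreated signal and cho1Δ lay at 0.60, only 0.04 / 0.40, or one-tenth, would remain. Each dose should be tested against both controls. A match to cho1Δ means no detectable exposed PS, while overlapping controls permit no conclusion.

The curve applies to low-density vesicles and rests on the unproven assumptions of equal background and linear response. Assigning the decline to flipping also requires measuring total vesicle PS.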